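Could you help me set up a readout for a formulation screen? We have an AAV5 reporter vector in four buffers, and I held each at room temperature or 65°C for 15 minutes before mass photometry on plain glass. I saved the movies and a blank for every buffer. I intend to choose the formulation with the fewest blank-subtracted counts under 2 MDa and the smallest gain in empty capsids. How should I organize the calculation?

Your score could reward whichever buffer makes capsids stickiest. With rAAV8, broad low-mass counts accompany capsids binding and unbinding, and heating suppresses them, probably because exposed VP1/VP2 regions grip the glass. Blanks lack capsids and unheated controls adhere differently, so neither provides a valid subtraction. The mechanism is inferred, and you need to check it for AAV5 in each buffer.

1. Reprocess every movie with negative masses retained. In mirrored capsid windows, calculate U = unbinding/(binding + unbinding). Values near 0.5 mean reversible contact, and values near zero mean sticking.
2. Compare counts from 0 to 2 MDa and from −2 to 0 MDa. If both follow U, drop them from your score. Subtracting one from the other is not an established correction.
3. Digest with nuclease to test genome-sized peaks, since heat can release real DNA. Report fragments only if sedimentation velocity at 230 and 260 nm shows slower species.
4. Track empty and full capsids separately against spiked pBR322 on APTES-coated glass. Selective loss of full capsids raises the empty fraction without any ejection.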